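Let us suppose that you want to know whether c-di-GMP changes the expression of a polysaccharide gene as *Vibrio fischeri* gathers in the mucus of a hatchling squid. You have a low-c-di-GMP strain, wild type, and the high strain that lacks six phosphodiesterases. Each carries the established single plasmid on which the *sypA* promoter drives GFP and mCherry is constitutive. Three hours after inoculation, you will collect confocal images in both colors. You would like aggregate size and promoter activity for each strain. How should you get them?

Draw each aggregate's outline in the mCherry channel, and use that one outline for both size and promoter activity. The red signal shows you the cells whether or not *sypA* is active. If you outlined in green, you would favor the cells with the busiest promoter and lose the quiet ones.

Now, some of you may be wary of taking two measurements from one set of animals. When this same high strain carries the c-di-GMP sensor pFY4535 into squid, it shows up as small, diffuse groups and looks like a poor aggregator. With that sensor, you need separate animals and a plain label to get its size, and you withhold its host reading. But look at which plasmid we have today. It is the GFP/mCherry promoter reporter, and with it the high strain aggregates just as it does with constitutive GFP. We can proceed in the ordinary way.

So give the three groups of hatchlings the same dose, and image them all at three hours with the same settings, keeping both channels below saturation. From your red outlines, record the area of each aggregate and the number in each animal. An animal with no aggregates goes into the table with a count of zero.

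Next, measure mean green and mean red intensity inside each outline. Measure a nearby patch without bacteria in both channels, and subtract each background from its own color. Divide corrected green by corrected red, and you have relative *sypA* promoter activity for that aggregate. The same recipe would serve for the *bcsQ* reporter.

Finally, summarize the values by animal, because aggregates in one squid are not independent replicates. Then compare the three strains for both size and promoter activity, using this single set of images.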